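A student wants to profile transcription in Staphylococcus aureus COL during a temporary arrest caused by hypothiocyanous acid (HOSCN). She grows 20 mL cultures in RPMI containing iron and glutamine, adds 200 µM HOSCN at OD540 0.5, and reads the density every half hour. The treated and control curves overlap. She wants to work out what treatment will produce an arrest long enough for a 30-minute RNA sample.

A hasty conclusion would be that 200 µM is too little to arrest this strain. That assigns to the strain a result that also depends on its medium.

A growth curve reflects the oxidant delivered, its loss to the medium, its removal by cells, and those cells' tolerance. The procedure follows from controlling each contribution.

1. The medium can affect both loss and tolerance, so its thiol content alone cannot predict the response. Although rich broth seems likelier to quench HOSCN, expect 135–250 µM to stall COL for one to two hours in LB, and even 250 µM to do little in supplemented RPMI. Which contribution explains this is unknown. Because enzymatic stocks are dilute, use LB to bring arrest within reach.
2. Delivery depends on stock strength. Make HOSCN freshly with lactoperoxidase, filter out the enzyme, and measure bleaching of 2-nitro-5-thiobenzoate. Each HOSCN consumes two dye molecules, whose absorption coefficient is 14,150 per molar per centimeter. For a 1 cm path, molarity is therefore ΔA412 × dilution factor / (2 × 14,150).
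3. Removal depends on cell number, so split three independent cultures at the same OD540 of 0.5.
4. Added liquid lowers OD, so equalize volumes with buffer when dosing at 0, 95, 135, 175, and 250 µM.
5. Recovery may take two hours to begin, so record four hours of growth. Select a delay extending past harvest, which usually means about 175 µM for a 30-minute sample.
6. Regrowing survivors can mimic recovery, so require harvest viable counts to be no lower than pretreatment counts. Verify induction of the HOSCN reductase gene *merA* before sequencing.

She can test this explanation by giving both media 250 µM from one batch. A delay confined to LB implicates the medium, and no delay anywhere casts doubt on the stock. Her overlapping curves do not exclude a transcriptional response. The ranking has limited support, from COL up to 250 µM, so other conditions need their own titration.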